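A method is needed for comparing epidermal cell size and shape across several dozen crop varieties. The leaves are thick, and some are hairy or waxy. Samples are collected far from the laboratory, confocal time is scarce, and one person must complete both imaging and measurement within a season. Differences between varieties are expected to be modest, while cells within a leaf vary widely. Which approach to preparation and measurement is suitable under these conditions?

Fix leaf pieces in the field, clear them, and image them on an ordinary light microscope with automated segmentation. Fixed samples keep for months, and clearing avoids the trouble that hairs and wax cause for impressions.

1. Sample about eight plants per variety across replicate plots, standardising leaf position, maturity, surface and blade region.
2. Place 1 cm pieces in 3:1 ethanol to acetic acid overnight, then store in 70 percent ethanol. Cut them asymmetrically to identify the surfaces later.
3. Clear in 5 percent sodium hydroxide for one to several days, rinse, bleach briefly if needed, and rinse again. For opaque leaves, scrape away the mesophyll. Stain with safranin and mount in 50 percent glycerol.
4. Photograph three or four fields between veins at 20x, with samples coded and randomised.
5. Segment with Cellpose, check against hand tracings from each leaf type, and measure area, aspect ratio and solidity in Fiji for 50 to 100 cells per plant. Choose the cells to trace from the raw images, since software that misses large or highly lobed cells can hide varietal differences. Cellpose may cope with yours, but check which traced cells it missed and retrain if needed.
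6. Analyse plant means, accounting for plot. Additional plants improve precision more than additional cells.

Pilot the most awkward varieties first, timing the work and using the variation between plants to set the final replication. Dental silicone impressions are better when leaves must stay attached, provided the outlines show clearly. Use one method throughout, because preparation effects could rival the varietal differences.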